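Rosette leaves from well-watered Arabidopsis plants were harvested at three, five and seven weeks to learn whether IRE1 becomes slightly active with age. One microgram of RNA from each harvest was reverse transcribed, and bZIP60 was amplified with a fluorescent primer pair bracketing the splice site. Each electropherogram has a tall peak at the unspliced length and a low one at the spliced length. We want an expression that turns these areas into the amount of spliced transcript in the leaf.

Begin with what feeds the low peak. Real spliced molecules contribute, but so does unspliced template, which can yield a spliced-size PCR product, probably because of its double hairpin. The observed signal is thus real splicing plus background. Using the whole area assumes that the background is zero, when in resting leaves it may be everything. Repeating the assay merely reproduces both terms.

To isolate the second term, we need unspliced template without any spliced molecules. Water and no-RT controls supply neither form, whereas genomic DNA supplies exactly what we need. Amplify it in replicate, approximately matching the samples' unspliced input, with the same primers, polymerase, cycling and electrophoresis run. The artifact has no established size, so it must be measured this way.

Next, use template dilutions to test whether both peaks are linear together. If they are, define f = S / (S + U) from the spliced and unspliced molar signals. A third, slower peak is probably heteroduplex, with one strand of each form, so half goes to each. Let p be the true spliced fraction and b the apparent fraction in genomic DNA. The unspliced share, 1 − p, contributes b(1 − p), giving:

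f = p + b(1 − p)

Solving for p gives percent spliced = 100 × (f − b) / (1 − b).

If U saturates, the denominator of f is too small and this derivation fails. The spliced peak then needs an external scale. Process serial dilutions of in vitro transcribed spliced RNA, starting with about 1 to 1,000 copies, like the samples. Fit area against copies over the linear range and interpolate N. Multiply by the cDNA dilution factor D, divide by the micrograms of RNA m, and remove the genomic background B, expressed on the same scale:

Spliced copies per microgram = N × D / m − B

Finally, background fluctuates, so a corrected value should exceed three standard deviations of the genomic replicates. DTT-treated tissue should pass easily. IRE1 double mutant cDNA, which also covers reverse transcription artifacts, should correct to about zero. Smaller values mean "no splicing detected above background," leaving lower activity possible.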